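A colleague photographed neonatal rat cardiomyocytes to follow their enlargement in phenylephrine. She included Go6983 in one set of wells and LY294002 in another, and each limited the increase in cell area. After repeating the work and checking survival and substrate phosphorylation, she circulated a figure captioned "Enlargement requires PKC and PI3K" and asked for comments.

The caption goes beyond the evidence. Both compounds reportedly affect L-type calcium channels, which these cells possess, so a single unintended action could produce both results while passing all her checks. She should retest each kinase with an unrelated inhibitor, such as replenished wortmannin for PI3K, and confirm suppression. She should also try PMA alone for sufficiency, and titrate nifedipine and diltiazem to probe the channel directly. Enlargement despite verified kinase suppression would suggest an off-target hit. The caption should name only the drugs until independent perturbations support a target.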